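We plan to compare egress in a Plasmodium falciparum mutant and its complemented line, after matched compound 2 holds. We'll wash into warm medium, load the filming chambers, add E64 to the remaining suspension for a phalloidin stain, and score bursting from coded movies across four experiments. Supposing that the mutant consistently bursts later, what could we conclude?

Scorer bias would be most people's first question, and coding the movies settles it. What caught my eye was an active reagent in a timing experiment, since tools that touch working machinery can alter its speed. Certain actin labels, for instance, slow the fly cells that they are meant to track.

E64 can likewise postpone vacuole rupture and poration, and blur differences between lines. Labs differ on this, so it needs checking wherever timed cells are exposed. Yours never are, because the chambers are loaded before it goes in.

You could therefore conclude that the mutation delays egress after washout. Go ahead, timing from the wash and comparing the lines across your four experiments in the ordinary way.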